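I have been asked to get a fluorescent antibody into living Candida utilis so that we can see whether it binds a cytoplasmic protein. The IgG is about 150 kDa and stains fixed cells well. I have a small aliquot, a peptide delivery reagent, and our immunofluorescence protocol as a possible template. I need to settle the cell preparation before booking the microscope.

Yeast immunostaining normally involves digesting the wall, but copying that here would give me fragile cells with no established advantage. Xfect carries much larger β-galactosidase into walled cells about as well as into spheroplasts. Buffer deserves my attention most, then growth phase, since together they can more than double reporter activity over the PBS routine. I'll harvest below OD600 1, suspend intact cells in unsalted 10 mM MES, pH 6.0, and add 4–5 µg of Xfect-complexed antibody for an hour. IgG may respond differently, so I'll include PBS and no-peptide controls and verify cytoplasmic binding.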